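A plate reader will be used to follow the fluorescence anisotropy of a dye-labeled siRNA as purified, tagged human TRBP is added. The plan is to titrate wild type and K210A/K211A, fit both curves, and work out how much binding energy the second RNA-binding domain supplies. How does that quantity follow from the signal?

The standard conversion, ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], requires matching stoichiometry, which anisotropy alone cannot establish. The signal is r = Σfᵢrᵢ, each species' anisotropy weighted by its share of fluorescence, so differently sized complexes blend into one curve.

On gels this mutant binds more weakly yet migrates more slowly, and by gel filtration its complex grows with concentration. Start by sizing yours beside wild type on Superdex 200, using 330, 650 and 1,300 nM protein, 300 nM siRNA and 150 mM NaCl. If it is larger or growing, report only apparent Kd and size.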